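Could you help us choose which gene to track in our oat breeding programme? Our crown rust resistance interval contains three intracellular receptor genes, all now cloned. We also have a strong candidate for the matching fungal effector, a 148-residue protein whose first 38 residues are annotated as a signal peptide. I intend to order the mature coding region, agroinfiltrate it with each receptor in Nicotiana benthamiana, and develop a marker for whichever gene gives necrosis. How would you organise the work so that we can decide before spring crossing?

Change the order to the complete spliced coding sequence, from native start to stop. Your choice of gene depends on having an effector construct that can be recognised, and 38 residues is a suspiciously long signal peptide. A cut just a few residues too deep can abolish the response, making all three receptors look irrelevant. The uncut protein may work well, but some effectors are recognised only without their signal peptide, so you need several forms.

1. Run at least two cleavage predictors, such as SignalP and PrediSi. Disagreement, or a length above roughly 30 residues, makes the boundary doubtful. Yours already qualifies.

2. Plan the full-length protein, the predicted mature form starting at residue 39, and intermediate forms starting at 21, 27 and 33. Add any alternative predicted site. If money is short, begin with the full-length form and the one starting at 21.

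3. Make the truncations by PCR. To delete k residues, put a start codon ahead of coding nucleotide 3k + 1. Your four fragments begin at nucleotides 61, 79, 97 and 115, and all retain the native stop.

4. Clone every form into the same vector. Test each with each receptor and with no receptor. Include the receptors alone and an established recognised pair.

5. Repeat on fresh plants. Take forward a receptor that reproducibly gives necrosis with any form, provided neither partner does so alone. If full length beats the predicted mature form, suspect excessive trimming.

6. If nothing responds, test the effector forms in resistant and susceptible oat, should you have a workable delivery method. Keep all three genes under consideration meanwhile.

These lengths are starting points drawn from very few effectors, and I cannot tell you how often either design fails. Once a receptor responds, check that its marker follows resistance in your families before using it to select parents.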